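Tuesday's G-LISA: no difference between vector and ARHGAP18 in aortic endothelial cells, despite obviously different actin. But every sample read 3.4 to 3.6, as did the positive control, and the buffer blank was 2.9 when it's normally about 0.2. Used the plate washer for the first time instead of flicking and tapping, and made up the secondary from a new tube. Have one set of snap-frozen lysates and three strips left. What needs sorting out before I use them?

Sort out the background first. A blank of 2.9 means that the signal arose without lysate and pushed everything to the ceiling, so Tuesday's run says nothing about ARHGAP18.

My first suspect is the washer, because G-LISA depends on emptying the wells completely, and residual HRP secondary would saturate them all. Go back to vigorous flicking and five to seven hard taps on paper towels after every wash, without letting the wells dry. A close second is the new secondary being too concentrated, so check its reconstitution volume and dilution against that lot's instructions. Contaminated detection reagent is less likely. Mix some fresh in a clean tube, and replace it if it colors by itself.

Then spend one strip, hand washed, with no lysate. Run duplicate blanks and positive controls with the new secondary at the specified dilution, and the same four wells with the old tube, or a further fourfold dilution if that is gone. If both blanks return to about 0.2, blame the washer or Tuesday's dilution. If only the full-strength new secondary is high, use whichever alternative keeps the positive control well above blank. If both stay high, make fresh wash buffer and get replacement antibody before going on.

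Keep the lysates at minus 80 until that works. The remaining 16 wells will take duplicate blanks, duplicate positive controls and three samples per group in duplicate. Have everything ready before thawing, match protein concentrations with cold lysis buffer, and load promptly, since RhoA keeps hydrolyzing GTP. Save the leftovers for total RhoA and ARHGAP18 blots.

If a clean run still shows no difference, ARHGAP18 could be acting locally or on RhoC, which a RhoA kit would miss. I would then try fresh cells with a brief thrombin stimulus, and stain for phospho-MLC. If those are flat too, follow the thrombin response by TIRF with an active Rho sensor such as dT-2xrGBD, since an endothelial GAP can suppress Rho at the basal membrane without lowering the total.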